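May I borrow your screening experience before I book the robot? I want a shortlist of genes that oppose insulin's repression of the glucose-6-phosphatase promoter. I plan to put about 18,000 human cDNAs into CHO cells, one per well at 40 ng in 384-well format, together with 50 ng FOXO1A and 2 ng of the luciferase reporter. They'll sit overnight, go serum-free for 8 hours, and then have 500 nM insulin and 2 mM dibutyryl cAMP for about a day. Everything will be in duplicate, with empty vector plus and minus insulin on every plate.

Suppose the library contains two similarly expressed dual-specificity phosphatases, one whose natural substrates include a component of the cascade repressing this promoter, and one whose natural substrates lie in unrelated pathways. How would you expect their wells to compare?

I start from what sets the signal. FOXO1A and cAMP drive the promoter, and insulin represses it mainly through PI3K and Akt, with phosphorylated FOXO1 leaving the nucleus. A phosphatase that inactivates a component of the repressing cascade should keep more FOXO1 activity at the promoter, so luciferase should stay higher despite insulin.

My first worry is that any overexpressed phosphatase might strip enough phosphates to do the same. At 40 ng per well, the enzyme could be far above its normal level, and some specificity will be lost. But dual-specificity phosphatases generally select substrates through docking surfaces and localization, and several are poorly active until they bind the right partner. To score, the unrelated enzyme would have to remove particular phosphates about as fast as strongly stimulated kinases replace them. That could happen with an occasional promiscuous enzyme, but I would not expect it of the class, and widespread dephosphorylation seems as likely to harm the cells and lower the signal.

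I also wonder whether 500 nM insulin could overwhelm the relevant phosphatase. That dose is saturating and will engage IGF-1 receptors too, so spare signaling capacity could blunt the rescue. Still, the cascade's output is finite, and an abundant enzyme acting on its natural substrate, delivered to largely the same cells as the reporter, should shift the balance. I think this affects the size of the rescue more than the ranking.

So I expect the phosphatase with a substrate in the cascade to give clearly higher luciferase, partway or more toward the empty-vector wells without insulin, while the unrelated one stays near empty vector with insulin. I would book the robot. When retesting the shortlist, I would run each hit with and without insulin and against a constitutive reporter, and include catalytically dead versions of the phosphatases, to separate true insulin antagonism from general increases in expression.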